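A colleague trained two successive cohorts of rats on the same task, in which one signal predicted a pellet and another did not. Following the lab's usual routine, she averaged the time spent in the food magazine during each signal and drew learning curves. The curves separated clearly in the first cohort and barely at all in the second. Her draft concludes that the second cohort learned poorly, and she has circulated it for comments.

Report entries and latency alongside time, and add a first principal component fitted to each rat individually. Identically trained cohorts can favor different responses, so the second may have discriminated through frequent or prompt visits. Subtract latency from signal duration, z-score all three measures over each animal's pooled trials, and extract the component without signal labels. Point it toward stronger approach, then compare signals by session. This may narrow the cohort gap without closing it. Because validation is limited, confirm that each rat's component resembles its clearest raw curve before revising the conclusion.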